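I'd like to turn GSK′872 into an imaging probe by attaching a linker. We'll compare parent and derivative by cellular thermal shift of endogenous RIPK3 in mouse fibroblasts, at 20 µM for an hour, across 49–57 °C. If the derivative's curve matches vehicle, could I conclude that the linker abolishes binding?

You'd be treating one missing response as proof that nothing happened, yet an interaction can be real without causing the change you monitor. Corals stressed by a solvent can eject their digestive filaments while passing every bleaching test.

Your monitored change is heat stability, and relying on it could cost you a good probe. Unmodified GSK′872 already looks like vehicle in this assay, for reasons nobody has established, despite binding and inhibiting purified RIPK3. There is no shift for the linker to abolish.

Compare the two on recombinant mouse kinase domain by SYPRO Orange thermal shift, diluting each threefold from 30 µM, and confirm by ATP-site competition. Blame the linker only if the parent responds in both assays and the derivative doesn't.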